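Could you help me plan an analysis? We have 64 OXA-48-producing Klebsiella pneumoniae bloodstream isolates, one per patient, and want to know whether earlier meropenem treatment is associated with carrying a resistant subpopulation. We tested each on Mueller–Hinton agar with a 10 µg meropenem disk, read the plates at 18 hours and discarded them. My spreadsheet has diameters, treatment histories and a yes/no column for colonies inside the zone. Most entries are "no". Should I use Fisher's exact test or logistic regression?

First change every "no" to "undetermined" and retest those isolates with a second reading at 40 hours. In OXA-48-like producers, surviving cells can take that long to form visible colonies, even within a susceptible-sized zone. Your negative group may therefore contain positives, which neither statistical test can correct.

1. Prepare fresh Mueller–Hinton lawns, ideally for the whole collection. Apply a 10 µg meropenem disk and, if available, one with 10 µg meropenem plus 5 µg avibactam. Include a susceptible control in each run.
2. After 18–20 hours at 37 °C, measure the zones, count inner colonies and take photographs. Only these diameters determine susceptibility categories.
3. Reincubate the same plates, including the control, to 40 hours in total. Compare them with the photographs, since new colonies may be few.
4. Repeat any run whose control zone is no longer clear. A clear control argues against drug decay alone explaining late growth.
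5. Examine the combination zone. Colonies around meropenem alone suggest dependence on an avibactam-sensitive enzyme, even if the diameters barely differ. This check does not apply to isolates that also make a metallo-beta-lactamase.
6. Enter "positive" for discrete colonies of the same species at either reading, with the time of appearance. Enter "screen-negative" only for zones clear at 40 hours. List isolates without a zone as resistant, and keep carbapenemase status in its own column.

Then use Fisher's test for the simple association, or regression if you need to adjust for confounders and have enough positives.

Call your outcome "inner colonies by 40 hours". Evidence for that exact duration is thin, and cells rarer than about one in 100,000 may be missed. Before claiming heteroresistance, compare colony and parent minimum inhibitory concentrations and perform population analysis profiling. Do so promptly, because resistance can fade on drug-free medium.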